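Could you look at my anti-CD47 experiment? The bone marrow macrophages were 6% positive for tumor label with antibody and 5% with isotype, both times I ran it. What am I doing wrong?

My best guess is that the antibody isn't blocking your target's CD47, or that blockade alone isn't enough. Check these in order:

1. Match the clone to the tumor species, such as B6H12 for human or MIAP301 for mouse. Confirm binding by flow, and keep 10 µg/mL present during coculture.
2. Add an opsonizing antibody, such as rituximab for CD20-positive targets, since many tumors also need an "eat me" signal.
3. Use day seven M-CSF macrophages with two to four targets each, for two hours at 37°C in serum-free medium. Harvest thoroughly, as the eaters stick.

Run isotype, anti-CD47, opsonizer and both together. If the opsonizer fails too, suspect the macrophages or readout and check by microscopy. If it works but anti-CD47 adds nothing at a submaximal opsonizer dose, try another blocking clone or target line.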